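"The polymer stops fibrils forming" is the hasty reading when amyloid-beta monomers mixed with a non-ionic amphipol barely light up the fibril dye thioflavin T. Fibrils can actually be plentiful, possibly with polymer lying over their dye-binding grooves.

"The protein never reaches the surface" is the matching mistake when mouse TMC1 labels weakly with a biotin reagent applied outside the cell. It does get there, but the lysines that the reagent needs are probably inaccessible. Both errors confuse available sites with molecules present, and both recur in every replicate.

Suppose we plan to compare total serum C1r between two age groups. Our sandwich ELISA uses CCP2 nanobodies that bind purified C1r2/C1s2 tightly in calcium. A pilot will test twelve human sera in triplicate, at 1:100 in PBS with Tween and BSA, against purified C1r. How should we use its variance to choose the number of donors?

Before using a variance, ask whether the probe can get at a target that comes bound to other things. Serum C1r travels with C1s and C1q in calcium-dependent C1.

| Target | Probe | Suspected obstacle |
|---|---|---|
| Fibril | Dye | Polymer coat |
| TMC1 | Biotin reagent | Membrane or salt bridge |
| C1r | Nanobodies | Assembled C1 |

The pilot could read near blank throughout. Its scatter would then be mostly background noise, making any sample size derived from it meaningless. The first two cases call for another method, whereas here a change of buffer can remove the obstacle.

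Remember that CCP2 nanobodies with high tetramer affinity can miss serum C1r even at 1:100, probably through masking within C1, whatever dissociation calculations predict. Run the pilot and standards in PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, adding no calcium. Check that EDTA boosts serum but not purified C1r, and that serial dilutions agree after correction. Then calculate donor numbers from the variance among the EDTA-treated sera.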